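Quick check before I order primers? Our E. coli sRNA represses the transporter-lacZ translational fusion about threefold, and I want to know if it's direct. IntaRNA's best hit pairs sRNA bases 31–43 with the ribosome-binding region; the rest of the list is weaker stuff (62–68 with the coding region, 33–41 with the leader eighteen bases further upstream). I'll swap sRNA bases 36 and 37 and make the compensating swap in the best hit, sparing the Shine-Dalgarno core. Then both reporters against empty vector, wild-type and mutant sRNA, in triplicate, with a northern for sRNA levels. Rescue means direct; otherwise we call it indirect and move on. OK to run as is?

A compensatory swap is a good test when the mutated bases have one partner, so I am checking whether yours do. The northern covers loss of sRNA stability, and running each reporter against empty vector handles a shift in basal translation. Sparing the Shine-Dalgarno core should keep the mutant reporter measurable. Two changes in a thirteen-base pairing might be too mild, but you would see that as continued repression by the mutant sRNA.

The hit at 62 to 68 uses a different part of the sRNA, and it is short enough that I would not redesign around it. The hit at 33 to 41 is different, because it includes bases 36 and 37. The same seed could bind two places on this leader, perhaps using two sRNA molecules. A weaker predicted energy does not exclude that, and a site only eighteen bases upstream is close enough to affect ribosome loading.

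Your sRNA swap would then damage both interactions, while the reporter swap repairs only one. If both are needed for full repression, rescue would be weak or absent despite direct regulation. If either is sufficient, wild-type sRNA would still repress the mutant reporter through the untouched site, blurring the specificity you expect. I cannot tell from the prediction whether the upstream site is used, and the best hit alone may well suffice, but this is a credible way to get a false verdict of indirect regulation.

I would change the order slightly. Keep your sRNA mutant and planned reporter, and add primers for the compensating swap at the upstream site, making it both alone and together with the main swap. Run all four reporters against the same three plasmids. Allele-specific rescue in any of them would be strong evidence of direct pairing. If even the double fails, record the mechanism as unresolved, since failed rescue alone would not show that it is indirect.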